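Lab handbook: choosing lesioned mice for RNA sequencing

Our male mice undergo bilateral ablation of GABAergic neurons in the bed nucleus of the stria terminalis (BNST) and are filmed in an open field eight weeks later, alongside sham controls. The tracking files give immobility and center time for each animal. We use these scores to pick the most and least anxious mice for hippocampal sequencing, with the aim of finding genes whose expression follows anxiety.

Do not rank mice from tracking alone. This ablation can cause epilepsy within one to two months, so the stillest animals may be seizing or recovering, and their "anxiety genes" may be seizure-induced.

1. Postpone tissue collection, because the decisive check needs living animals.
2. Screen footage blind for clonus and falls, and look up unexplained deaths, since either gives early warning.
3. Record synchronized video-EEG in both groups across several home-cage days, the transfer and a fresh arena test. Recording the test matters most, because unfamiliar surroundings appear to provoke seizures. That link is only an observation, so compare seizure rates between settings.
4. Match each immobile bout to its trace, because seizures can pass for freezing. Large discharges followed by flattening indicate a generalized seizure.
5. Report incidence, then rank mice with and without the time from seizure onset to EEG recovery. Shifting ranks warn that seizures are influencing selection.
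6. Carry seizure status into the expression analysis, because chronic epilepsy can alter behavior and transcription between attacks. Label negative animals "none detected", since brief recordings miss sporadic events.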